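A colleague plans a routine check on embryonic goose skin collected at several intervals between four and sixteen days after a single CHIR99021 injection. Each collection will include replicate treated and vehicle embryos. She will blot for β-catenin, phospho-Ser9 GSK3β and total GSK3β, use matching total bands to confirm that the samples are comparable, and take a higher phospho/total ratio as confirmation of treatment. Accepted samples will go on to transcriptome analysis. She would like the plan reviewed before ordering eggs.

Take total GSK3β out of the acceptance rule, and establish comparable loading independently of it. In this tissue, the drug lowers the total signal from four to twelve days after dosing, so her rule could reject properly treated embryos at most collections. The cause of the fall is unknown.

A rule demanding less GSK3β would also fail. Sixteen days after yolk-sac injection on incubation day 9, the signal matches controls with 1,000 or 2,000 ng per egg and exceeds them with 5,000 ng. It is unclear whether elapsed time or developmental stage accounts for this, so she should check her own schedule.

She should begin by blotting GSK3β and β-catenin in replicate drug and vehicle samples for every dose and collection time. Each protein should be expressed as its band intensity divided by that lane's loading control. β-actin will serve, with a total-protein stain to reveal any shift in actin.

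Next, she should test whether a β-catenin increase distinguishes treated samples from the spread of the vehicle replicates. This is the first criterion to try because active GSK3 sends β-catenin for destruction. Where the answer is ambiguous, she should probe for LEF1 and c-Myc, both of which also increase in treated goose skin.

The Ser9 data can stay in the report, with both bands shown beside the ratio. A shrinking denominator raises that ratio even when the phospho band has not moved. Only where the total proves steady can she attribute a ratio change to the phospho band alone. An ATP-competitive inhibitor works without Ser9 phosphorylation, so no sample should pass or fail on it.

Finally, she should retain samples whose transcriptomes lack Wnt enrichment, as that can happen despite raised downstream proteins.

I recommend going ahead once acceptance rests on those proteins and comparable loading, whichever way total GSK3β moves.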